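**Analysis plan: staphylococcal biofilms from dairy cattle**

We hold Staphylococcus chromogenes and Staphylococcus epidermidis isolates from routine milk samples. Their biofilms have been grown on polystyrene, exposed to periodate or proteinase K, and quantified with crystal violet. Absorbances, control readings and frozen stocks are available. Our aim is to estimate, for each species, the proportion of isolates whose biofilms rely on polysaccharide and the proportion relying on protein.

**Primary measure.** Dependence on poly-N-acetylglucosamine (PNAG) will be defined by detachment with dispersin B, which cleaves that polymer. The existing readings cannot supply this measure. PNAG-dependent S. epidermidis films can withstand periodate even when a reference film dissolves, and some are also protease-sensitive. Counting these as protein-only would understate the PNAG proportion.

**Treatments.** Replicate washed biofilms will receive one of the following, each paired with its buffer control.

- Dispersin B will be used at 20 µg/ml for 30 minutes at 30°C.
- Proteinase K will be used at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C.
- Sodium metaperiodate will be used at 10 mM in 50 mM acetate, pH 4.5, for two hours at 37°C.

**Scoring.** Percentage removal will equal 100 × (1 − treated/control), using blank-corrected crystal violet absorbances. Replicate variation and known PNAG-dependent and PNAG-independent biofilms will guide sensitivity calls. Isolates with biomass near background will go unscored.

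**Production.** Equal cell amounts will be boiled for five minutes in 0.5 M EDTA. Supernatants will be digested with proteinase K and dot blotted with anti-PNAG antibody.

**Classification.** We will report these categories by species, for this growth condition only.

| Response | Category |
|---|---|
| Dispersin B but not protease, whatever periodate does | PNAG-dependent |
| Both enzymes | Mixed, counted toward both proportions |
| Protease but not dispersin B, blot negative | Protein-dependent, PNAG-independent |
| Protease but not dispersin B, blot positive | Protein-dependent, PNAG present with role unproven |
| Periodate, with dispersin B and blot negative | Another carbohydrate suspected |
| No reagent | Unresolved |

Periodate-resistant, protease-sensitive isolates lacking the new tests will be listed as "protein contributes; PNAG undetermined, possibly mixed".

**Local check.** Some laboratories find S. epidermidis uniformly periodate-sensitive, and we will assume no error rate for either species. We will count blot-positive isolates that resist periodate yet detach with dispersin B, and anyone reusing this plan should do likewise.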